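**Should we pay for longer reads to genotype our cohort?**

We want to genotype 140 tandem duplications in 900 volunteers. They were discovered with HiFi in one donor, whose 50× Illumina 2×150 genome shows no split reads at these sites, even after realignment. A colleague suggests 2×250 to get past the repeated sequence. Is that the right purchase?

**Best answer:** A split read arises when a junction differs from the reference and the instrument reads across it well enough to align. Your colleague assumes the first condition failed. In human Illumina data, expect roughly three quarters of unsupported duplications to have distinctive junctions, usually with very few clean reads. Longer reads may not fix that, so check your donor first.

1. Assemble each duplicated allele from its HiFi reads, with 2 kb flanks, at least three closely matching spanning reads and no residual variants.
2. Align every 150 bp breakpoint-crossing window to the local reference, with and without the duplication inserted. Calculate the fraction scoring better with it. Below 0.3 is uninformative, and 0.5 or more is distinctive.
3. Map the Illumina reads to the allele and count junction crossings without mismatches or indels. Compare with supported duplications.

For uninformative junctions, repeat step 2 at 250 bp to see whether length helps. Distinctive junctions with under five clean reads suggest poor sequencing, so pilot any replacement assay on those before ordering.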